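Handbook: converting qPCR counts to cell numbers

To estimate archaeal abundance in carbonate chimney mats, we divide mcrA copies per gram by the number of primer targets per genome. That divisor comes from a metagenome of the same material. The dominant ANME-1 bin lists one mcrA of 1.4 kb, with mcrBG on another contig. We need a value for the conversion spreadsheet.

Such listings can arise when assembly cuts through the operon's mcrA and only a shorter duplicate gets annotated.

1. Search raw DNA downstream of mcrG against full-length McrA in six frames, since remnants escape annotation.
2. Look for XerC/XerD-type integrases around the short gene. Together with a remnant, they suggest two copies. Insufficient downstream sequence leaves the number unknown.
3. Confirm both loci by PCR and sequencing, because existing evidence is limited to a few binned genomes.
4. Check both for primer sites. If both amplify, dividing by one roughly doubles your cell estimate.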